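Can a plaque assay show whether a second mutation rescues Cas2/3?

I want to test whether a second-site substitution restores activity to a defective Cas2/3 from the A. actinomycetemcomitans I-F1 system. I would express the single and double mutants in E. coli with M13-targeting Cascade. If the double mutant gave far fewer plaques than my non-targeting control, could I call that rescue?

M13 plaque counts drop with this Cascade even when Cas2/3 is absent, so an unrescued protein could give you that result.

Transform the cells with target and non-target pUC19 instead, and divide non-target by target colonies per microgram. Test both mutants in triplicate beside Cascade with empty vector and Cascade with wild-type Cas2/3, using identical host, crRNA and induction. Expect partial interference from Cascade alone, and treat that as your baseline. With the controls separated well beyond replicate scatter, claim rescue only if the double mutant clearly beats both that baseline and the single mutant.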